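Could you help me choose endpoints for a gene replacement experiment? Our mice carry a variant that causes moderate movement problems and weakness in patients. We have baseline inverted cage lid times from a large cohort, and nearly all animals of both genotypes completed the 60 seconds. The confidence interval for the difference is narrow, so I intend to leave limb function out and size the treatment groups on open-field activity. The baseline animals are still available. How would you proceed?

Retest the baseline animals on a single thin rod before you drop limb function. Your interval is narrow because the scores pile up at the limit. It cannot bound weakness, since impaired mice can finish the minute motionless, secured by their hind paws and tails.

1. Suspend about 90 cm of 3 mm metal rod between posts, roughly 60 cm over padding. Give three filmed trials, each capped at 60 seconds.
2. Record latency, raising of the hind paws and progress along the rod. Credit any mouse that reaches a post with a success.
3. Keep the trials separate, since controls may improve while mutants do not. Use Welch's test, or a censored analysis if successes are frequent. Check that most controls master the task.
4. Repeat the lid test on video, scoring movement, hooking and tail wrapping. Evidence for this compensation is qualitative and comes from one line, so see whether yours does it.
5. If the rod reveals a deficit, retain it as an endpoint and base group sizes on those data and the smallest worthwhile rescue. Call the endpoint motor performance, because trunk control and coordination contribute too.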